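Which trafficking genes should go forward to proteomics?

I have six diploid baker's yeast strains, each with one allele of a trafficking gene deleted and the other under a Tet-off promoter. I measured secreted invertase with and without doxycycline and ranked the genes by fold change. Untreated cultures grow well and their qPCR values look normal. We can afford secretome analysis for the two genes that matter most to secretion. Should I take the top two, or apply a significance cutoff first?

Best answer: Hold off on choosing, because the ranking could change once you measure invertase in the wild-type parent.

Each fold change uses an untreated engineered strain as its reference. That strain has lost an allele and its normal regulation, so it may already secrete poorly, however good its growth and mRNA look. An important gene could rank last because there was little secretion left for doxycycline to remove.

1. Make an add-back for each strain by integrating the gene with its own promoter and terminator. Start with about 1 kb of each flank.

2. Assay parent, Tet-off strain and add-back together, with and without drug, in independent cultures. For essential genes, find a dose that lowers the transcript but mostly spares growth.

3. Let W be the parent's activity, U the untreated Tet-off activity and R the repressed activity. Calculate the baseline effect U/W, the repression effect R/U and the total effect R/W = (U/W) × (R/U). If doxycycline affects the parent, first divide R by the parent's treated/untreated ratio.

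4. Look at U/W first. If its confidence interval rules out a meaningful departure from 1, your existing fold change is adequate. If U is low and the add-back restores it, the gene affects secretion even with R/U near 1. If rescue fails, investigate a secondary mutation, a construct effect or a faulty add-back before ranking that gene.

5. Confirm in an independent transformant. Heat or cell wall stress can also reveal weakness in untreated cells. Include the heterozygous deletion if you need to distinguish copy number from regulation.

Then choose your two genes by R/W, lowest first, remembering that even this may understate a true null. How often such baseline defects occur is not well established, so your order may survive. You can start finding out by running the parent beside all six strains while you clone the add-backs.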